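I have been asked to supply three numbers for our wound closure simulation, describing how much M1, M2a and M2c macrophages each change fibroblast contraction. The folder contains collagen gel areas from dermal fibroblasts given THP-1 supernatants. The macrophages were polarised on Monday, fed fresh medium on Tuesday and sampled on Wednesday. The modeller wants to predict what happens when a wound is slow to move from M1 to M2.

Ordinarily I would fit one coefficient per subset to these areas, but Tuesday's feed probably removed the M1 burst of TNF-α, IL-1β and IL-18. I could get three nearly equal coefficients, and the simulation would then say that a delayed switch hardly matters. Fitting to first-day medium would also mislead, since LPS/IFN-γ itself changes compaction.

I need new inputs before fitting anything. From at least three independent batches, I will save medium at 24 hours, refeed without agents and save it again at 48 hours. Both collections get centrifuged and stored at −80°C. I will assay TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines, perhaps with IL-6. The evidence on timing is narrow, and if our distinguishing cytokines persist, the existing areas may serve.

Otherwise, I will make one recombinant cocktail per subset at its mean first-day concentrations, leaving out the polarising agents. I will also incubate each set of agents without cells for 24 hours to allow for decay.

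Polymerised gels will receive plain medium, first-day medium, aged agents, cocktail, or cocktail with aged agents. Serum must match within comparisons. I will try cocktails at 2.5% and 10%, favouring 2.5% because serum drives compaction and can hide effects. Images at the start and at 24, 48 and 72 hours give percentage compaction as 100 × (1 − area/initial area).

The deciding check is whether cocktail with agents approximates first-day medium. If it fails, I must look for missing factors or incorrect active doses. Comparing agents alone with first-day medium tells me whether carryover could explain its activity.

Once the check passes, I can fit the coefficients to the cocktail-only curves relative to plain medium. I will tell the modeller that they cover only the included proteins, without vesicles, lipids or feedback between the cells.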